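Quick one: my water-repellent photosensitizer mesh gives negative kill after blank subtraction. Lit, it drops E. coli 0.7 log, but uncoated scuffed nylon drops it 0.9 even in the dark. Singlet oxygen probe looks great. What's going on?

Your blank is most likely removing cells by a route that the coated mesh doesn't share. Scuffed nylon gives E. coli plenty of places to stick, and attached cells vanish from a liquid sample just as dead ones do. A water-repellent coating can reduce that attachment, so subtracting 0.9 log overcorrects. The resulting minus 0.2 log is also within ordinary plating scatter.

The control you need is the same coated mesh in the dark. Run it beside the lit mesh in triplicate, with one inoculum and identical mixing, and include a lit suspension with no mesh.

- If the dark coated mesh loses almost nothing and light alone is harmless, most of your 0.7 log is real photoactivity. Report lit against dark, and list the nylon loss separately.
- If the coated mesh loses about 0.7 log either way, you are seeing capture or dark toxicity, with little photokilling in the liquid.
- If the suspension drops without any mesh, fix the buffer, temperature or light exposure before judging the coating.

To confirm adhesion, rinse each mesh gently, bath sonicate it for a few minutes in PBS with 0.05% Tween 80, vortex, and plate both rinse and extract. Check that free cells survive the same treatment. Recovering most of the missing cells alive from the bare nylon settles it, and adding attached to suspended survivors gives you a better measure of true kill. If they don't turn up, wash the nylon thoroughly and retest in case a manufacturing finish is toxic.

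Should the light effect prove small, a good probe result doesn't contradict that. Singlet oxygen travels only a couple of hundred nanometres in water, and a small dissolved probe reaches the surface far more readily than bacteria do. Hold the mesh under with a frame, since repellent mesh tends to float, then stir gently and use more mesh per millilitre. Increase the light dose next if that isn't enough.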